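Hollow-fibre filtration is meant to concentrate phages without harming them. Heat and pH tests suggest that phage T4 scarcely needs its shell protein Hoc, yet mutants lacking both Hoc and another protein, gp24, can lose infectivity when pumped through the fibres. Hoc possibly resists stresses that those tests never apply.

The mould Aspergillus niger conceals an ability instead. It forms almost no resting bodies on ordinary plates, but forms many on malt agar with a detergent. Nobody knows why, so the cases share only a logic: what a test reveals depends on the conditions under which it is run.

**Worked case.**

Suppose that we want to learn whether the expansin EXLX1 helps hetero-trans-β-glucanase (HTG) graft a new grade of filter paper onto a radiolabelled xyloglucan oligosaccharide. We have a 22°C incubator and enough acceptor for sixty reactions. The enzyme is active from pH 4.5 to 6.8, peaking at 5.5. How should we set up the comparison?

A known optimum invites us to test an accessory where the system already performs best, and where its contribution may be least needed. Buffer at pH 5.5 would be our ordinary plate, or our unpumped phage stock. HTG may loosen cellulose sufficiently by itself there, although that explanation is untested, and we could wrongly declare the expansin useless.

The analogies cannot tell us which condition to change. It is a particular fact about this pair that stimulation is insignificant at 5.5, strongest at 4.5 and moderate at 6–6.8. Therefore include pH 4.5, 5.5, 6.0 and 6.8 from the outset. At each, soak triplicate 20 mg papers with 20 µL containing 0.4 µg of expansin or matched buffer, then add 10 µL of buffered enzyme with 1 kBq of acceptor. Stop during linear incorporation, wash out unbound label and subtract inactivated-enzyme blanks. Report both the ratio and the difference of rates at every pH.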